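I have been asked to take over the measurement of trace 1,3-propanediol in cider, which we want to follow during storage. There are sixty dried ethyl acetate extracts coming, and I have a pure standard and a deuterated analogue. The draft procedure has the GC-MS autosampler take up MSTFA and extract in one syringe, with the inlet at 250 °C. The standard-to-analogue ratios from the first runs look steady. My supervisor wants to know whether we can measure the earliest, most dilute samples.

A quick sign-off would mistake steady ratios for a good reaction. Analyte and analogue lose signal together, so the ratio hides the loss. MSTFA boils near 130 °C and probably exits a 250 °C liner before finishing its work. My main job is to find a temperature that keeps it there.

1. I will start at 100 °C, with 60 seconds splitless, helium at 1.5 mL/min and the oven at 60 °C. The syringe will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. I need a deactivated retention gap and a keeper such as propylene carbonate.

2. For a fully derivatized reference, I will heat equal volumes of standard and MSTFA at 70 °C for 60 minutes, leaving the septum unpierced so that nothing volatile escapes.

3. I will calculate apparent yield as co-injection area divided by reference area, corrected to equal injected amounts. It covers both reaction and transfer.

4. I will run four replicates each at 50, 75, 100, 125, 150, 200 and 250 °C, choosing by yield and precision. Too cold an inlet should give weak, scattered peaks. Even the best setting may deliver under half the reference response.

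5. If our inlet is programmable, I will try 60 °C rising to 250 °C at 2 °C/s, with 120 seconds splitless. That could bring the yield to half or considerably more.

6. I will add the analogue before extraction and calibrate with the same injection, so partial conversion can still give accurate concentrations.

7. I will check cider spikes at the reporting limit and run blanks after high standards, because a cool inlet can collect keeper and residues.

These settings come from chloropropanols, and results elsewhere are mixed, so I must confirm them for this diol. If I need complete conversion, I will derivatize in vials at about 70 °C for at least 45 minutes, and then a cool inlet is unnecessary.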